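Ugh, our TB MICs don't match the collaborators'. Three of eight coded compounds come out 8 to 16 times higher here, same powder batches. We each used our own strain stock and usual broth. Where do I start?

Start with the broth. With five compounds agreeing, I'd suspect that the other three are sensitive to a medium ingredient, so swap exact recipes today. These are the causes I'd consider, in order:

1. Albumin, detergent or carbon source differs. More albumin binds hydrophobic compounds, Tween can increase susceptibility, and some hits only work with glycerol. Match the recipe and supplement lot.

2. The strain stocks differ. Even H37Rv varies between labs, and loss of the envelope lipid PDIM can change susceptibility selectively. Share one low-passage stock.

3. Those three are precipitating, degrading or sticking to plastic. Make fresh solutions, dilute serially in DMSO, and check for precipitate in broth.

4. Inoculum or readout differs. Heavier inocula and later readings penalize unstable or bacteriostatic compounds, so agree on CFU/mL, reading day and cutoff.

The quickest test is your strain in both broths, using fresh solutions of the three compounds, one that agreed, and rifampicin. Run your old solutions alongside, and have the collaborators do the same with their strain, which saves shipping TB.

If the MICs follow the broth, change one ingredient at a time. If fresh solutions close the gap, replace your stocks. If it persists with matched methods, test both strains in one lab and sequence them if they differ. Keep both sets of results, since a medium or strain effect can hint at the mechanism.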